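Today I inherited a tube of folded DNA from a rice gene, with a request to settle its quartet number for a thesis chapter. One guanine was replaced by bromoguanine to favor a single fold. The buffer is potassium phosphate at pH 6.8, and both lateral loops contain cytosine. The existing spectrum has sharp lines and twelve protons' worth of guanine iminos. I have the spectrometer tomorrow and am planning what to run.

Twelve could mean three quartets, or four with one invisible. If those cytosines pair over an end quartet, their shifting protonation could flatten its four signals. I cannot count on low temperature to halt that motion, so tomorrow goes to pH. I will measure this same tube, never reannealed, at pH 4.5, 5.0, 5.8, 6.5, 7.2, 8.3 and 9.4. At maximum intensity, I will integrate the fold's Hoogsteen iminos against a resolved single proton and divide by four. The effect is sparsely documented, and if new aromatic peaks reveal refolding, my count won't transfer to 6.8.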